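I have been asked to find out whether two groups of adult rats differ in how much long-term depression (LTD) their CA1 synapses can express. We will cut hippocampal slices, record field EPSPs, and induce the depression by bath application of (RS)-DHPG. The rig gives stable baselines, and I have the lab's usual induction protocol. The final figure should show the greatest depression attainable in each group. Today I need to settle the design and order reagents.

The word that matters is "greatest", so concentration is my first decision. The customary 100 µM induces LTD reliably, but only about half of what is possible. The EC50 is roughly 120 µM in dorsal CA1 and 70 µM in ventral CA1. On that steep part of the curve, a group could show less LTD simply because it is less sensitive. Doubling the concentration would not settle this. If I could afford only one, I would choose about 1 mM, but here is the full plan.

1. I will give separate slices vehicle, 10, 30, 100, 300 or 1,000 µM for ten minutes, adding 3 mM for dorsal tissue.

2. I will budget 3.7 mg per 20 mL at 1 mM. A 10 mM aqueous stock would dilute the saline by 10%, so I will dissolve the drug freshly in saline and check the pH.

3. I will keep about four complete slices from the same end, always cut the same way, since origin and cutting both affect LTD.

4. Before treatment and 40 minutes into washout, I will stimulate at one to ten times threshold and regress field EPSP slope on fibre volley amplitude, which controls for fibre recruitment. LTD (%) is 100 × (1 − gradient after / gradient before).

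5. I will fit LTD = maximum × C^h / (EC50^h + C^h), with C as concentration and h free, and compare maxima and EC50 values separately by extra sum-of-squares F tests.

6. I will report a maximum only if the top two concentrations agree and the fitted plateau is well constrained.

The evidence for these concentrations is thin and covers young adult males with GABA-A and NMDA receptors blocked, so my own plateau has the final say. Millimolar selectivity is untested. I must confirm that volleys stay stable and that combined mGlu1 and mGlu5 antagonists prevent the depression.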